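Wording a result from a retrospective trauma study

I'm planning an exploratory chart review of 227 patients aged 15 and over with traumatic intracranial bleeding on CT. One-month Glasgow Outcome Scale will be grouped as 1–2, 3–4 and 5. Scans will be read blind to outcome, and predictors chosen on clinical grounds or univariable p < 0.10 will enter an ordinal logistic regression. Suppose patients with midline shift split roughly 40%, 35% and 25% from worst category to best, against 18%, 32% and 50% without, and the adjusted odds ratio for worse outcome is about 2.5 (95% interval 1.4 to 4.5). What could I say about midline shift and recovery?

Ordinal logistic regression fits one odds ratio across both outcome boundaries, here scores 1–2 versus 3–5 and 1–4 versus 5. That summary could mislead if midline shift had very different effects at the two, so it is worth comparing them. At the first, your percentages give (40/60)/(18/82), or about 3.0. At the second, they give (75/25)/(50/50), also 3.0. These figures are unadjusted, but their agreement supports using a single odds ratio for shift.

You could therefore write: "In this exploratory retrospective study, midline shift was associated with worse one-month Glasgow Outcome Scale category after adjustment for the other modelled predictors (common odds ratio 2.5, 95% confidence interval 1.4 to 4.5). Good recovery occurred in 25% of patients with shift and 50% without, while death or vegetative state occurred in 40% and 18%, respectively."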